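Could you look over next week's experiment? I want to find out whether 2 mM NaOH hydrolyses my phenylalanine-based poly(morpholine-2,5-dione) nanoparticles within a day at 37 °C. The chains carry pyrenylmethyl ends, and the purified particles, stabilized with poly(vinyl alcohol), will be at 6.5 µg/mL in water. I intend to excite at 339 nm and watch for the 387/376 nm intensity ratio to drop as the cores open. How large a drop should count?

Look for an increase, or you will dismiss real hydrolysis. These particles already read about 0.6, much like water, and base adds roughly 0.06 to 0.08. Get repeat baselines agreeing to about 0.01, then measure triplicates with and without NaOH at zero and 24 hours, alongside dynamic light scattering. Don't carry that final value over to proteinase K, where the ratio peaks before breakdown finishes and then partly recedes. Conclude hydrolysis if only the treated samples rise and lose count rate. If the blanks move equally, or nothing moves, go by the scattering.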